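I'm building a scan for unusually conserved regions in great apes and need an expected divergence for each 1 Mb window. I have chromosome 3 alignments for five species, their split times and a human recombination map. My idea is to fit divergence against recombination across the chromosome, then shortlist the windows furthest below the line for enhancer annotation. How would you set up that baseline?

Check the baseline's direction first. Fast-diverging, highly recombining ends can tilt your line upward while the interior slopes downward, putting ordinary high-recombination interior windows on your shortlist.

If divergence climbs at the ends, plot each pair's divergence–recombination covariance against split time for the full chromosome and its middle half. An increasingly negative interior covariance indicates slower substitution at higher recombination, possibly through purifying selection. In that case, fit separate interior and end baselines before ranking windows. This reversal is not consistently reported, so verify it on your chromosome with several boundaries.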